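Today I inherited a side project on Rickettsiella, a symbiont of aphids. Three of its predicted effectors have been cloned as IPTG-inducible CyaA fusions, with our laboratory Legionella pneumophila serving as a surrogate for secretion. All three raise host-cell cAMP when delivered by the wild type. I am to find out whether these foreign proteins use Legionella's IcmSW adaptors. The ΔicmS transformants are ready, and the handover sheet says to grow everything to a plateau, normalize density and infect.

The word that bothers me is "plateau," given that one strain is ΔicmS. That mutant degrades DotL as it enters stationary phase, while the wild type does not. My cargo is foreign, but the coupling protein is Legionella's, so all three proteins could appear adaptor-dependent simply because export is generally weakened. Normalizing density would not touch that.

I have no reason to wait, since Dot/Icm functions in growing cells and I control expression. I will blot hourly samples for DotL, loading equal cell amounts, to see where the mutant starts losing it. Then I will induce in early exponential phase for about 2.5 hours and collect in late exponential phase, before that point. That duration is only a starting choice, so I must confirm comparable fusion levels.

After washing, I will infect with equal numbers for an hour, subtract the cAMP of a secretion-deficient control, and divide mutant by wild type. I need RalF near one and SdeA far below before believing anything. If RalF sags, I will collect sooner.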